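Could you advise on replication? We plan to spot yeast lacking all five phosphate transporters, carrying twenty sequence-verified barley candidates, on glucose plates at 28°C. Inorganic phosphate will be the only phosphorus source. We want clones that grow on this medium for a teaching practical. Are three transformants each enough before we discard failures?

Cloning errors are the obvious worry, but your sequencing covers those.

More interesting is that your signal demands something beyond the activity itself, and such tests lose real but feeble positives. Here a transporter probably has to supply the cell's whole phosphorus budget before a spot appears. Anyone cataloguing transporters should therefore run parallel plates with 1 mM glycerol-3-phosphate, whose support of basal growth can expose a weak one.

You may well discard such proteins, but that cannot change your selection. A clone that needs a supplement is useless for your practical.

Three independent transformants each is a sensible number. Spot tenfold dilutions on your planned medium beside empty vector and a known transporter, read for up to six days, and keep the clones that grow well all three times.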